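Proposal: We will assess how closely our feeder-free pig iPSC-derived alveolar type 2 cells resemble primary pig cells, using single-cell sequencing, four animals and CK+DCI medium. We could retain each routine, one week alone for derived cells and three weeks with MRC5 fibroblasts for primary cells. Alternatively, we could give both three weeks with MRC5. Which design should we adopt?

Review: The second design extends one population's support system to a population raised differently. Such uniformity favours whichever candidate the system was developed for. In membrane recording, a silicone-containing pretreatment that serves pure lipid reportedly makes a lipid-polymer blend leak, possibly through residual oil, so the polymer gets blamed.

Your derived cells could take the blame in the same way. Their human equivalents lose SFTPC within seven days of meeting MRC5, and some enter a KRT17-positive transitional state. For pig cells this is only a suspicion, but it would make you underestimate the resemblance.

I recommend the first design, with the derived cells feeder-free. Seed primary cocultures about 21 days before capture and derived cells about seven, checking growth rates so that confluence agrees. Beforehand, grow derived cells with and without MRC5 for a week and measure SFTPC and KRT17, which should reveal whether pig cells share the sensitivity. State in the proposal that feeders and duration differ alongside cell origin.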